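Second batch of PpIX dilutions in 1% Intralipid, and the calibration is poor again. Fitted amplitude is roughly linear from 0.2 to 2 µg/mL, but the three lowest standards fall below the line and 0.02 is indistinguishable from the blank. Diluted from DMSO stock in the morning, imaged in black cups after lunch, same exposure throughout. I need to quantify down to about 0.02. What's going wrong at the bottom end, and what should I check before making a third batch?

My best bet is that you're losing PpIX while the standards wait. Adsorption to plastic hits the lowest concentrations hardest, and room light and aggregation add to the loss.

Before a full batch, make fresh 0.02, 0.05 and 0.2 µg/mL standards plus a blank, and image immediately and after four hours. If they start on the line and then fall, dilute in DMSO in amber glass, spike into Intralipid just before imaging, and keep DMSO constant. About 0.1% Tween 20 throughout helps, but changes brightness.

If fresh standards also read low, check whether the background fit is absorbing the 635 nm peak. If you excite with a filtered lamp, leaked light can make the background rise, so let its slope take either sign. Add your measured blank as a component if its residuals still show structure. If the standards are merely noisy, bin or expose longer. Quantifying 0.02 needs a signal about ten standard deviations above replicate blanks.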